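A microbiologist counting Anaplasma bacteria by the compartments they form in cultured cells would naturally assume that those compartments will still be there tomorrow. But they start emptying at about 18 hours, and the next day's count is too low. A drug added beforehand keeps them full.

Likewise, small fibrin clots injected into the artery supplying a rat's brain lodge there, yet can vanish within a day by an unknown route. You must look within hours. In both cases, the thing being counted leaves before the counter arrives.

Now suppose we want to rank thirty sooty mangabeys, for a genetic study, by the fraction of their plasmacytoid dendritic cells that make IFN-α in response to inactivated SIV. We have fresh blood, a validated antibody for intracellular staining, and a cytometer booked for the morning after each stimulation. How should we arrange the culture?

We too have a gap between trigger and count, during which evidence can leave. Our compartment is the dendritic cell, and its contents depart by secretion. An animal whose cells respond vigorously but stop early would rank low, and we might end up studying the genetics of duration by accident.

The clots have to be examined early, but we, like the microbiologist, can shut the exit and count later. When to shut it is a fact about mangabeys: their IFN-α induction is already strong at 2 hours and then falls, sooner than in rhesus macaques. So isolate the cells immediately, since a few hours' delay reportedly weakens them. Add virus at 3 µg/mL, add brefeldin A at 10 µg/mL 2 hours later, and harvest at 18 hours, keeping those times identical for every animal.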